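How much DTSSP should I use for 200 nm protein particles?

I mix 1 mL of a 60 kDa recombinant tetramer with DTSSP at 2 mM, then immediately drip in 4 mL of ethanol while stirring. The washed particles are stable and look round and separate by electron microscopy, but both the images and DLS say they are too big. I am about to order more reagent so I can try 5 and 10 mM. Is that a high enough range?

Try zero during the ethanol step. Raising the dose there can make your spheres bigger still. The suspected reason is that DTSSP ties together clusters that would otherwise separate.

Spin down the unfixed particles, sonicate them into 1 mL of PBS, and give them their DTSSP at that point (5 mM, one hour, 4 °C). Finish with a Tris quench and a wash. Run your current recipe alongside, as the trend hasn't been established across proteins. If your unfixed pellet dissolves, restore only the smallest early dose that keeps it particulate.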